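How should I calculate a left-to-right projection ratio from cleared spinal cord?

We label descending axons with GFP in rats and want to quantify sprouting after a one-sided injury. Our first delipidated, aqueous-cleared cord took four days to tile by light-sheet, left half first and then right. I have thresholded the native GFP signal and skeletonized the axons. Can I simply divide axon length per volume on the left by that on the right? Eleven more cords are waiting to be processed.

That formula works only if axons are equally detectable on both sides. Your right half was recorded about two days later. GFP fades at room temperature as well as bleaching under illumination, so thin fibers may have slipped below threshold and inflated your ratio. Reimage the first tile with the original settings and see whether its traced length has dropped. Rescaling cannot recover fibers lost in noise.

For the remaining cords, keep 1% (w/w) EDTP (Quadrol, a different compound from EDTA) present from index matching onward. It makes GFP brighter and helps the signal last.

1. For 100 g of medium, combine 25 g urea, 22.5 g sucrose, 22.5 g antipyrine, 10 g triethanolamine, 1 g EDTP and 19 g water. Measure refractive index and pH. Extra EDTP can alter tissue size, which would affect your densities.
2. Pilot it on neighboring slices with and without EDTP, since support for multiday protection is largely qualitative. Add a pH-matched control, as alkalinity itself affects GFP. A pilot is especially necessary if you delipidate with SDS.
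3. Take baselines after equilibration, allowing 30–60 minutes for 200 µm slices, then run your four-day schedule. Image some regions only at the beginning and end to distinguish storage fading from bleaching.
4. Calculate retention = (final signal − final background) / (initial signal − initial background), and check slice dimensions.
5. If the pilot is satisfactory, incubate the cords at 25 °C in the dark until transparent, replacing the medium daily.
6. Embed in 2% agarose prepared in that medium, and set it at 4 °C.
7. Image at low exposure with 1% EDTP in the bath to prevent washout.
8. Repeat the first tile at the end, because some loss can remain.

Also alternate which side goes first. If the repeated tile yields essentially the same axon length, go ahead and calculate one ratio per animal.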